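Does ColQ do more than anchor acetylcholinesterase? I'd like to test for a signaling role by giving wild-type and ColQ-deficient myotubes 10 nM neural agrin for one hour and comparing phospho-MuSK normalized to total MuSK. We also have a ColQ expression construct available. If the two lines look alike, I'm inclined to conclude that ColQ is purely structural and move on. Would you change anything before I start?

Yes, I would measure surface MuSK, because matching ratios can't support that conclusion. Your deficient myotubes will have normal total MuSK but approximately 40% less within agrin's reach. Their phospho/total looks normal, while phosphorylation calculated for each surface receptor is substantially elevated.

Set up matching dishes of both lines and leave them untreated, to avoid activation-driven internalization. Biotinylate the intact cells with a membrane-impermeable reagent, lyse, and recover the labeled proteins on streptavidin. Blot for MuSK and LRP4, using transferrin receptor for normalization, and verify equal total MuSK in the input. Then take phospho/total over surface MuSK, each relative to wild type.

A raised value won't prove that ColQ regulates MuSK directly. It is an index, and another difference between the lines, such as the roughly twofold higher surface LRP4 in the deficient one, could be setting phosphorylation.

Your construct is useful here. Expressing ColQ in deficient myotubes clearly lowers agrin-induced phospho/total even before correction, which only enlarges the drop. Add that condition with its own labeling dishes, and report overall phosphorylation, surface level and the index for every group.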